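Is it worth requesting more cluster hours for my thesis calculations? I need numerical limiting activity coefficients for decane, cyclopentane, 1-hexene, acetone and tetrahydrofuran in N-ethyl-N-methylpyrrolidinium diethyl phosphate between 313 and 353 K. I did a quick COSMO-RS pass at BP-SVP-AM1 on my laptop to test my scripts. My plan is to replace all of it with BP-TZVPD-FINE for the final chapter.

Keep your laptop results, because they may be your best hydrocarbon estimates. With this kind of liquid, BP-SVP-AM1 generally lands somewhat below experiment, BP-TZVP lands further below, and FINE lands far above. Expect roughly tenfold for alkanes, with long chains such as decane faring worst. Spend the hours on acetone and tetrahydrofuran, since FINE performs best for ketones, ethers and alcohols.

Not every group sees the same pattern, so verify it for your chapter:

1. Find measurements in your liquid or another diethyl phosphate.
2. Predict them at all three levels, with ions and solutes generated to match. Confirm that your laptop files used AM1 geometries and BP/SVP COSMO single points.
3. Multiply γ∞ by 0.5 if you entered separate ions and the software has not corrected for that.
4. For each family, calculate the mean and root mean square of ln(predicted/measured), and pick the smallest root mean square.

Allow for about twofold uncertainty afterward. Also compare predicted and measured slopes of ln γ∞ against 1/T, since the temperature trend can come out backward.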